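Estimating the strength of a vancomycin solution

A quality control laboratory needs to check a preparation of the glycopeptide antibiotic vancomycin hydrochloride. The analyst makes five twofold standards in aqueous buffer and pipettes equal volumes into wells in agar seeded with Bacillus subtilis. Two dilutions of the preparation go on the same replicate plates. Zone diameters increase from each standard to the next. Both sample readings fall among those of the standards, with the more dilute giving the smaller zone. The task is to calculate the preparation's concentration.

An ordinary standard curve is appropriate. The analyst would need more caution with a hydrophobic peptide delivered in organic solvent, because its zone can shrink or vanish at high loading. A small zone might then mean either little compound or a great deal, and both ends of the active range would need mapping. Here the antibiotic is dissolved in aqueous buffer, the standards rise throughout, and diluting the sample reduces its zone. No such ambiguity arises.

First convert each diameter to a zone width, w = (zone diameter − well diameter)/2. Fit the standards to w² = a + b log₁₀ C, where C is concentration, and inspect the residuals for curvature.

For each sample dilution, calculate C = 10^((w² − a)/b) and multiply by the dilution factor. The two estimates should agree within the precision of the assay. Report their mean, with an uncertainty based on the replicate plates. The calibration holds only between the weakest and strongest standards, and both sample readings meet that condition.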